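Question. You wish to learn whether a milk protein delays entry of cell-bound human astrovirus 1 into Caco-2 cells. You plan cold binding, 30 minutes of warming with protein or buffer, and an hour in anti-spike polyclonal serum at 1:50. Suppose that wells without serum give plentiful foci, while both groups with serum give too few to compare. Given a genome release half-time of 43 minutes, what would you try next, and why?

Model answer. The design assumes that an interval long enough for a physical event is also long enough for its indirect readout. However, when completion is scored as surviving a challenge, the nature of the challenge helps determine when survival begins. An early step may then be recorded after a later one.

The challenge here is serum. The wells without it show that the inoculum and staining are adequate, so the likeliest fault is that little virus has become resistant by 30 minutes. With buffer controls near the floor, a protective protein could be discarded as useless.

Extending only to 43 minutes would help little. Astrovirus 1 escapes antibody more slowly than it releases its genome, with half-times of about two hours for polyclonal serum and one for a monoclonal. Antibody may delay detectable infection, although this has not been demonstrated.

I would next run buffer alone, keeping the serum conditions constant and warming for 0, 30, 60, 120, 180 and 240 minutes, or longer if counts were still increasing. Time zero should yield almost nothing. I would then repeat the comparison at the interpolated half-escape time, expressing each group relative to its own serum-free wells.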